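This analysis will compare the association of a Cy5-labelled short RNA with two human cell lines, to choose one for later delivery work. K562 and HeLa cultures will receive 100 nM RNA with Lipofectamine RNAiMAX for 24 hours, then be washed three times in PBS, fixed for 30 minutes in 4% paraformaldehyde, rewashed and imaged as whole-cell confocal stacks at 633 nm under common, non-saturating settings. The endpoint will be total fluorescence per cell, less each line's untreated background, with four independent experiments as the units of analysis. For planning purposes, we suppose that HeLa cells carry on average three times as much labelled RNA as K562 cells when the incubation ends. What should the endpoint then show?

Fluorescence summed through a whole cell, less autofluorescence, is proportional to the label present, provided that retention and brightness per molecule are similar in the two lines. Complete stacks accommodate the difference between flat HeLa and round K562 cells, and surface-bound RNA legitimately counts towards association.

Fixation could remove, trap or dim some label. However, free RNA is washed away beforehand, no detergent or alcohol extracts the cells, and Cy5 tolerates paraformaldehyde well. Any proportional loss shared by both lines cancels in the ratio. To reduce threefold to twofold, HeLa would have to retain only two-thirds as much of its signal as K562, and nothing here suggests such a disparity.

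Cy5 can also self-quench when crowded in lipoplexes or endosomes. Both lines receive the same complexes for the same time, so much of this effect should be shared. Differences in unpacking could shift the ratio modestly but are unlikely to erase it.

The endpoint should therefore show roughly three times as much background-corrected fluorescence per cell in HeLa as in K562. This indicates greater cell-associated label, with cytosolic release and activity left for the later delivery work.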